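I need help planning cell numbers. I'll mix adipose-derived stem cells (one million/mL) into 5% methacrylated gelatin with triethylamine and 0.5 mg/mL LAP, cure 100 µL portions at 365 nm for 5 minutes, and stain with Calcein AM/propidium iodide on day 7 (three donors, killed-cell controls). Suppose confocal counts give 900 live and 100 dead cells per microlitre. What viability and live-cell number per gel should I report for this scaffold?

Each 100 µL gel starts with 100,000 cells, or 1,000 per microlitre, so your day 7 total matches the seeding density. That fits good survival with little net growth, although an endpoint stain cannot count cells that died early and disintegrated.

One possibility is that LAP itself kills cells and makes the scaffold look worse than it is. Your 0.5 mg/mL is 0.05%, or about 1.7 mM, at the low end of ordinary encapsulation concentrations. It also leaves quickly, since a small molecule diffuses out of a gel 2–3 mm thick over a few hours. Appreciable toxicity is unlikely at that exposure, and with 90% of cells alive there is little death to explain. The triethylamine is basic, so the precursor should be at physiological pH before you add cells, but serious alkaline injury would not fit these counts either.

Oxygen could also run short in the interior, making counts near the surface too optimistic. At a rough consumption of 3–5 × 10⁻¹⁷ mol per cell per second, your density uses about 0.04 µM per second. Against 200 µM dissolved oxygen, diffusion can supply a depth of roughly 4 mm. A dead core is therefore unlikely in a gel of this size under shallow medium.

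Finally, converting density to a total assumes that the gel still occupies 100 µL. A 10% swelling or contraction would shift the total by 10% while leaving viability unchanged. Measuring its diameter and height when you image will cover this, and nothing in your counts suggests major compaction.

I would report 90% viability on day 7, from 900 divided by 1,000, and about 9 × 10⁴ live cells per nominal 100 µL gel, alongside about 1 × 10⁴ dead cells. Those figures describe the complete formulation as cured, and 90,000 live cells per gel is a reasonable planning number.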